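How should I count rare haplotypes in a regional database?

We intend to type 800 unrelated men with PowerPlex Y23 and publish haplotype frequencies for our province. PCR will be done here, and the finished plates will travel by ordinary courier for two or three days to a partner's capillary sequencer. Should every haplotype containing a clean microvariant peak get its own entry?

Yes, provided the length survives the journey. In another Y-STR kit, Y43CS, susceptible alleles turn into clean peaks about one base longer within days at room temperature. Kits differ, so this is only a possibility for Y23, but it would put fictitious haplotypes in your database.

Have your partner amplify a control and run it immediately, then compare untreated and stabilized aliquots after worst-case courier conditions. Unless both stay unchanged, ship every product with 30 µL formamide per 10 µL, added straight after cycling, and count haplotypes from those plates.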